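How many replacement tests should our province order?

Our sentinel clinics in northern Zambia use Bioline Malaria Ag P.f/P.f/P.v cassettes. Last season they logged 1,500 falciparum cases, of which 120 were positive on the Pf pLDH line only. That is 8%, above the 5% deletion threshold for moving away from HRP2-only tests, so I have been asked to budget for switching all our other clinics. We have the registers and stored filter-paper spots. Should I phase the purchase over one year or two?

Hold the order, because your 8% is not yet a deletion estimate. On this product, the Pf pLDH line (T2) alone appears to be the usual result for P. malariae and P. ovale. Recode those 120 entries as "malaria positive, species unresolved" and remove them from the falciparum total.

You can gauge the falciparum share of such results as dF / (dF + 0.86M + 0.8O). F, M and O count detectable single-species falciparum, malariae and ovale infections, and d is the fraction of falciparum showing only T2. Suppose F is 1,400, M is 80, O is 40 and d is 1.5%. You would see about 120 such results, yet only about a sixth would be falciparum.

Budget first for four-species PCR on the spots, followed by deletion testing of confirmed falciparum only. Compare the resulting deletion estimate with the threshold, and recall ovale patients to consider relapse prevention. Meanwhile, report falciparum as 1,380 excluding unresolved cases and 1,500 including them.

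The coefficients rest on little evidence, and other labs' experience varies. Cross-tabulate bands with your PCR results and substitute local rates.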